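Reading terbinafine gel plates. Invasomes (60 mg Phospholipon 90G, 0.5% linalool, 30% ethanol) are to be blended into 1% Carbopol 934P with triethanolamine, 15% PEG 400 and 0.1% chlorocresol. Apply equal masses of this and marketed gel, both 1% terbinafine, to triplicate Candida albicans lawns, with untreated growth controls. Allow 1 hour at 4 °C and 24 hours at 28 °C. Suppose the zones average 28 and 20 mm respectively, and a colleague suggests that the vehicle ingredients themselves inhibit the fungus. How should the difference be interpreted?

Agar diffusion was developed for freely dissolved drugs that move readily through water, with the zone edge marking where the concentration becomes too low to stop growth. Terbinafine is lipophilic and poorly water soluble, and yours must first leave a gel and vesicles that barely move through agar. With equal drug loads, your zones therefore depend heavily on how much each formulation dissolves and releases.

Your colleague is right that ethanol, linalool and chlorocresol can inhibit Candida, and untreated lawns don't test that. However, zone diameters don't add together. To set the edge by itself, the vehicle would have to be inhibitory 14 mm from the centre. As a rough estimate, a 28 mm zone in 4 mm agar contains 2.5 mL, which dilutes a 100 mg application about 25-fold. Even ignoring dilution of the invasomes into the gel, that averages about 1.2% ethanol, 0.02% linalool, 0.004% chlorocresol and 0.6% PEG, with less at the edge and further losses to evaporation. Those levels are below what normally stops growth. The same application contains 1 mg of terbinafine, so releasing only a small fraction can give active concentrations.

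Subinhibitory vehicle could also make the yeast somewhat more sensitive to terbinafine. That might shift the edge a little, but at these dilutions it is a less likely explanation for 8 mm than the solubilising effect of ethanol, PEG and phospholipid where they are concentrated in the gel.

I would read 28 versus 20 mm as most likely showing better release and diffusion of terbinafine from your complete formulation. A matched drug-free gel would answer your colleague directly, and I would expect no zone or a small one, whose diameter you should not subtract. The difference does not single out the vesicles from the cosolvents, or show greater intrinsic potency or skin penetration, so report it as greater inhibition in agar at equal drug loading.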